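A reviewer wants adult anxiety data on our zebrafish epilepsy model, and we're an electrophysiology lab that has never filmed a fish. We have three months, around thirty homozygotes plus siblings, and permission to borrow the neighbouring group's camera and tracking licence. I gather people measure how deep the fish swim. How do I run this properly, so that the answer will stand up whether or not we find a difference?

Use the novel tank test on all thirty homozygotes and thirty sex-matched siblings, ideally wild type. Practise on spare fish first, confirming that caffeine (100 mg/L, 15 minutes) increases bottom time.

After an hour's room acclimation, film each fish alone, side on, for six minutes in a screened, backlit 1.5 litre tank. Use fresh system water at 28 °C, consistent hours, randomised order and blinded scoring.

Prespecify time in the bottom third as your primary outcome. Also report speed, freezing and seizure-like episodes, since seizures or motor defects can mimic anxiety. Add a light/dark test several days later for corroboration.

Report the difference with its confidence interval. You have 80% power for about 0.75 standard deviations, so a null result alongside a working caffeine control argues against a large effect in that setting. Enclosure can hide bottom-dwelling in mutant shoals and might in single fish, so before reporting a negative, repeat with the tank exposed to the room and report both.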